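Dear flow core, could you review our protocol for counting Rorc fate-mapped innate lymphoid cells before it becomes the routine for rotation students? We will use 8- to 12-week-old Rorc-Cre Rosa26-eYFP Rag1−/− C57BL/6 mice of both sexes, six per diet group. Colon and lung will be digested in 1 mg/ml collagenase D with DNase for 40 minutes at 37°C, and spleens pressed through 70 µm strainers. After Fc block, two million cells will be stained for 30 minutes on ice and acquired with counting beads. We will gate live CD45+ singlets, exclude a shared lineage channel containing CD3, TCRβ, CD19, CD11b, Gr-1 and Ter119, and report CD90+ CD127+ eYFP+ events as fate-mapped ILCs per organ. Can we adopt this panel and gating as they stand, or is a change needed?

The first worry with Rorc fate mapping is T cells, because αβ T cells express RORγt in the thymus and stay eYFP+ for life. Many are also CD90+ CD127+, so even a small leak through a shared lineage channel could inflate our count. But our mice are Rag1−/− and have no mature T or B cells to leak through. Giving CD3 or TCRβ its own channel would gain us nothing here.

Could the lineage cocktail remove cells we want? NK1.1 and NKp46 would be the troublesome markers, since they would take out some ILC3s and former ILC3s, but neither is included. CD11b removes mainly myeloid cells and mature NK cells, which we are not trying to count. Requiring CD90 and CD127 may miss some dim cells, particularly in the colon, but it is a conventional definition, and we are stating it explicitly and applying it to every diet group.

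Next we should ask whether processing could erase the signal. Collagenase D is relatively gentle on surface proteins, and 40 minutes is an ordinary digestion. The spleen is handled differently and recovery will vary among tissues, but our diet comparisons are within each organ. We also stain on ice without fixation or permeabilization, so eYFP should be well preserved.

That leaves what the number means. Because eYFP records past Rorc expression, it cannot tell us which cells are ILC3s now. We would need RORγt staining for that claim, but we are reporting fate-mapped ILCs, which is what this gate measures. The beads give us the count in the stained sample, and the usual scaling by the fraction of the suspension stained gives recovered cells per organ.

We can adopt the panel and gating as they stand, and we can be quite confident in them for these Rag1−/− mice.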